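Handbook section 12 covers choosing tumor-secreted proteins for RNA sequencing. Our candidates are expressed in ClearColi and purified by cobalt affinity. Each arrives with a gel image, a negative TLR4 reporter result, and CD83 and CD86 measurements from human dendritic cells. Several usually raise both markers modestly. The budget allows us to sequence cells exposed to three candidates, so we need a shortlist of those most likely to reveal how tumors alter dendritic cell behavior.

Do not rank the existing measurements. They may reflect bacterial carryover, probably TLR2-stimulating lipoproteins, which would also shape the expression profiles.

1. Dialyze each candidate into phosphate-buffered 150 mM NaCl, pH 7.4, and adjust to 1 mg/ml. Reserve some for comparison.
2. Rotate each milligram with 200 µl of polymyxin B resin, prewashed twice in endotoxin-free PBS, for 8 hours at room temperature. This can sharply lower stimulation even in TLR4-negative material. Check stability and recovery on a portion first, since the conditions are not broadly validated.
3. Remove the beads, sterile-filter and requantify, because lost protein can resemble successful cleanup.
4. Titrate treated and reserved material at matching concentrations on THP-1 NF-κB reporters carrying extra TLR4, MD2 and CD14, alongside buffer, ultrapure LPS and lipopeptide. The unmodified reporter line can pass its lipopeptide control while largely missing these contaminants.
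5. Repeat the dendritic cell assay with batches that match buffer at the working dose, and rank those results. Retreat the others with fresh resin.
6. Confirm finalists, and any persistently active candidates, using mammalian-expressed protein before sequencing, because removal may be incomplete.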